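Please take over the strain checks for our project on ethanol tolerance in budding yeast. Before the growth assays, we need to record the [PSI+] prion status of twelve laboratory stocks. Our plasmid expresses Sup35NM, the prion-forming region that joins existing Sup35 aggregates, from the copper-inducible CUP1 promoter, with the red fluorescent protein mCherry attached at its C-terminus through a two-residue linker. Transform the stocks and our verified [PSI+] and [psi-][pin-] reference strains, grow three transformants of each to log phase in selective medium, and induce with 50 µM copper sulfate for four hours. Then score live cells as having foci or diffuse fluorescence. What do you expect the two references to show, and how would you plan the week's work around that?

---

On the usual reasoning, the [PSI+] reference should show foci and the [psi-][pin-] reference should be diffuse. Could induction create false positives? Excess Sup35NM can nucleate the prion, but that generally needs [PIN+], so the negative reference is safe, and four hours should produce few new aggregates in the stocks. Copper at 50 µM is mild, and mCherry matures quickly enough to give a signal by then.

The positive prediction also requires the fluorophore to stay attached to NM. The M region is disordered and accessible to proteases, and I know that mCherry fusions can be clipped near the fluorophore's N-terminus. A two-residue linker does not remove that vulnerable stretch. Released mCherry is stable and tolerates acid, so it keeps glowing in the cytoplasm or vacuole. NM could then join aggregates invisibly while free red protein drowns out any labelled foci. Your strains are verified, but nothing you describe shows that this construct distinguishes them, and three transformants would all share the fault.

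I confidently expect diffuse fluorescence in the negative reference. For the [PSI+] reference, I lean towards mostly diffuse fluorescence too, perhaps with vacuolar signal. That is a suspicion about this fusion, but a serious enough one to plan around, because failure would make every stock look prion-free.

On Monday I would transform only the references, with your plasmid and, separately, an established Sup35NM-GFP reporter, borrowed if necessary. Streak the twelve stocks that day so that they are ready. Pick colonies on Wednesday or Thursday, grow them overnight, then induce in log phase and image both reporters the following day.

If the red fusion separates the references cleanly, transform the stocks with it that afternoon. If only GFP separates them, use GFP, without spending the week proving cleavage or adding more copper. If neither does, no stock can yet be scored. Book the stock imaging for early the following week, and record a diffuse stock as [psi-] only with a reporter that has shown foci in your known positive.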